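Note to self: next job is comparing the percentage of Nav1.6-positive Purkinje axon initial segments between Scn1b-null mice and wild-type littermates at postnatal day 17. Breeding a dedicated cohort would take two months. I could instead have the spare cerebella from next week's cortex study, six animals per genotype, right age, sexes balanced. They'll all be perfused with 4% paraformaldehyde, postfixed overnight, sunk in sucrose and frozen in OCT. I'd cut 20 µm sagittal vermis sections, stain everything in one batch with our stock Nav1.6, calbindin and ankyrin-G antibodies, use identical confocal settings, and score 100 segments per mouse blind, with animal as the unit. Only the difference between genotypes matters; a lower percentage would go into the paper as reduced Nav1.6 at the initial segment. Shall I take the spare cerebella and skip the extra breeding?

The animals suit my question: right age, balanced sexes and six per genotype. Taking the cortex needn't damage the vermis, and blind scoring with animal as the unit is sound.

What happens to the channel before I see it? First it goes through 4% paraformaldehyde perfusion and a night of further crosslinking. Sodium channel epitopes in the densely packed initial segment are very sensitive to fixation, and usually stain best after light, brief treatment. Nav1.6 could be present but inaccessible. Sucrose, OCT and 20 µm sections add little concern, but won't reverse that. Calbindin tolerates fixation well, so beautiful Purkinje cells would give me no reassurance.

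Would masking cancel between genotypes? One staining batch and identical settings equalize the later steps, but I then turn intensity into a yes or no. If both groups fall near the detection limit, I could lose a real difference or turn a slight one into many apparently empty segments. Nor can I assume equal masking. Nulls are typically small and sick by this age and may perfuse differently, and losing β1 could change access to the channel complex. Those are only risks, but a lower percentage would be published as less protein, and this design couldn't tell the two apart. Ankyrin-G staining can also suffer, so segments could drop out of my denominator.

Antigen retrieval might restore the signal, but I haven't established that for our stock antibody, and good wild-type staining wouldn't prove equal recovery in nulls. Removing the cerebella before postfixation would help, though they would still have been perfused with 4%, and I have no evidence that this antibody tolerates it.

I'm fairly confident that the tissue as planned is too uncertain a basis for this claim, even though the staining might work. I'll start breeding the dedicated cohort and prepare it with light, brief fixation. While it breeds, I'll use spare wild-type pups to settle conditions that give clear Nav1.6 and ankyrin-G staining in nearly all Purkinje initial segments.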